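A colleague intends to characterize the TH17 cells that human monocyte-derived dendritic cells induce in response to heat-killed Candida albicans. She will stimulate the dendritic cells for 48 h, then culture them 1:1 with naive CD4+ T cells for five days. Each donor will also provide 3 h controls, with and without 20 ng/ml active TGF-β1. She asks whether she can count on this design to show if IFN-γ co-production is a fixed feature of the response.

Yes, the design is sound, because the effect is established for exactly these cells and this stimulus. Individual donors will vary, but she should expect IFN-γ in about a fifth of IL-17+ cells after 48 h of priming and about three quarters after 3 h. Briefly primed dendritic cells provide too little active TGF-β, so her supplemented control should also fall to around a fifth. That reversal shows that the yeast does not inevitably induce co-producers. She should proceed as planned and give the priming time with each conclusion.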